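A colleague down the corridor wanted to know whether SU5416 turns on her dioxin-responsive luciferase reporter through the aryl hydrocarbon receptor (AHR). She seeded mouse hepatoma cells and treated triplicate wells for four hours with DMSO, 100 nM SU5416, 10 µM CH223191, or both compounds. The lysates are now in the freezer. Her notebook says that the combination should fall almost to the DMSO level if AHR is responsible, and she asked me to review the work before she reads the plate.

What stands out is that her agonist is SU5416, which largely escapes CH223191 in short hepatoma reporter assays. Her combination wells will probably read close to SU5416 alone and far above DMSO. Retention of 80 to 100% is a sensible planning guess, although it is not a measured range. Her notebook rule would then dismiss a compound that binds AHR and needs both the receptor and its partner ARNT.

The hundredfold excess offers no assurance, because the antagonist works better against some ligands than others. SU5416 also competes for AHR at low nanomolar concentrations, so 100 nM may be saturating. The evidence for resistance is narrow and reports differ between labs, so I advised her to check it in her own line.

1. She should establish a time course and dose-response curve. The SU5416 signal seen at four hours can be gone by 24.

2. She should titrate CH223191 against a fixed SU5416 dose, alongside 1 nM TCDD, a dioxin that it does inhibit.

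3. She should titrate SU5416 with and without 10 µM antagonist, reaching below the EC50. Inhibition confined to low doses suggests that high doses outcompete the antagonist. Little shift anywhere, with TCDD inhibited, suggests ligand selectivity. If TCDD escapes too, the assay needs troubleshooting.

4. She should calculate retention as (combination − antagonist alone) / (agonist alone − vehicle). Each group needs about 16 × (SD / difference)² independent replicates for 80% power at 5% significance, and her triplicate wells count as one. With too few, she should give a confidence interval instead of claiming no inhibition.

5. If blockade is weak, she should compare AHR-deficient cells with wild-type or receptor-restored cells, then confirm with ARNT-deficient cells or competitive binding.

That last comparison matters most, since it answers her question whether or not the antagonist works.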